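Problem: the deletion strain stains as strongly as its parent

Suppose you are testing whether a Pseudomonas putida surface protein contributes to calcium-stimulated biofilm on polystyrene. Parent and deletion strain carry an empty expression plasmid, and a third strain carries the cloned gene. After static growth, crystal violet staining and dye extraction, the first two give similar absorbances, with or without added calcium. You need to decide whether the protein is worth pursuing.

Most people would first add replicates or lengthen the incubation. Neither shows whether the plasmid is affecting the comparison. In static Shewanella algae cultures, an empty vector raises baseline biofilm enough to hide a roughly twofold difference in whole-well totals. The likely reason is that a heavy air–liquid ring swamps a response on the bottom. This is untested for your P. putida system, so do not presume that the plasmid is either harmless or responsible.

1. Add plasmid-free parent and deletion strain to the three carriers. This is the most important change, because it exposes a masked response whether the cause is extra background, the plasmid itself or its additives.
2. Grow all five together, with and without added calcium, in 96-well strip plates under your usual conditions. Leave the plasmid's antibiotic and inducer out of the plasmid-free cultures, and include medium blanks.
3. Rinse, stain with 0.2% (w/v) crystal violet and rinse again.
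4. Photograph the bottoms, then separate the strips and photograph the rings. This can suggest a difference that totals miss, but gives no effect size.
5. Dissolve the dye in 30% (v/v) acetic acid, read OD590 and subtract blanks.
6. Compare baseline and calcium response between the plasmid-free and empty-vector pairs.

If the vector changes nothing, accept the totals, including a negative result. Masking shows up as a difference between the plasmid-free strains that shrinks or disappears in the carriers.

In that event, complementation needs its own fix. Where rings grow but the bottom difference persists, the first thing to try is extracting the bottom separately, an untested remedy. Where the bottom difference fades as well, test the antibiotic and inducer or change the complementation system.

Keep the protein in the project until this plate is read, and pursue it if the plasmid-free deletion strain reproducibly responds less than its parent.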